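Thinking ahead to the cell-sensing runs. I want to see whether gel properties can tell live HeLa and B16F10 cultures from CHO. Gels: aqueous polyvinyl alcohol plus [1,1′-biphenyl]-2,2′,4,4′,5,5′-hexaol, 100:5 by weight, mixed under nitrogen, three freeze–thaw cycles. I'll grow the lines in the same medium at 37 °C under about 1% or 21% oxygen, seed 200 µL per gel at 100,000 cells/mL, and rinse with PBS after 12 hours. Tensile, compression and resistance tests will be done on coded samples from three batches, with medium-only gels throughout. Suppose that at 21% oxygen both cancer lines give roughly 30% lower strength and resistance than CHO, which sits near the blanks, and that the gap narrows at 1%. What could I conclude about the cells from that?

Your shared medium and medium-only gels deal with the most obvious alternative, which is that soaking, salts or incubator oxygen change the gel without help from cells. Those effects may be substantial, but they apply to every line and to the blanks at a given oxygen level, so they shouldn't create a 30% gap. A change in bulk strength as well as resistance also argues against a mere electrode artefact.

I would be more careful about assigning a mechanism. Your 20,000 cells consume roughly 1 pmol of oxygen per second, which diffusion through a shallow drop in air should largely replace, so strong local hypoxia is unlikely. Peroxide, secreted reductants, acidification or unequal survival on the gel could all affect the polyphenol in an oxygen-dependent way. Low oxygen also changes the gel's own chemistry, so check whether the gap narrows because the cancer lines return towards the blanks or because the blanks and CHO move towards them.

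The other limit is what CHO represents. It is an immortalised hamster ovary line, compared here with human cervical and mouse melanoma lines. Species, tissue and metabolic differences could readily be as large as any effect of malignancy. That restricts generalisation but leaves your stated comparison intact.

You could conclude that, at equal seeding under these conditions, the gels distinguish HeLa and B16F10 cultures from CHO, and do so better at 21% oxygen than at 1%. This is consistent with the cultures differing in oxygen-dependent redox or metabolic activity, without identifying the agent or establishing a general cancer signature. CHO sitting near the blanks means only that it has little detectable effect on the gel. Viable counts at 12 hours would tell you whether the difference reflects activity per cell or the number of surviving cells.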